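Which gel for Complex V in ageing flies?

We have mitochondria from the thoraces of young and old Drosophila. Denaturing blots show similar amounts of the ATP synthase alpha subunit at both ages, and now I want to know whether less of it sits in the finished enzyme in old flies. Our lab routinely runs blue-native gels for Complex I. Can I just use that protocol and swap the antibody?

**Best answer:** Change the gel system too, and use high-resolution clear-native PAGE. Your usual protocol is fine for Complex I, but its Coomassie G-250 can knock the F1 head off the Fo sector of ATP synthase. A head released by dye looks like one that was never attached, so you would underestimate assembly. Swapping detergents leaves the dye there and cannot settle the matter.

1. Solubilise the mitochondria on ice for 15 minutes in 50 mM bis-tris (pH 7.0), 1 M 6-aminocaproic acid and 0.5% dodecyl maltoside (DDM). Titrate for fly material from 1–2.5 g DDM per gram of protein, then use one ratio for both ages.
2. Spin for 20 minutes at 16,000 × g. To the supernatant, add a tenth of a volume each of 50% glycerol and 0.1% Ponceau S. **No sample or buffer may contain Coomassie.**
3. Load 5–10 µg on a 3–12% gradient with a 3% stack.
4. Start with a cathode buffer of 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, whose micelles provide the charge. The anode takes 50 mM bis-tris-HCl. Keep both near pH 7.0.
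5. Run at 4°C, at 100 V through the stack and 200 V afterwards, capped at 15 mA. Stop before the front runs off.
6. Blot for the alpha subunit (ATP5A). Mammalian sizes are a rough guide, with holoenzyme near 610 kDa, F1 near 390 kDa and free subunit by the front.
7. Divide holoenzyme signal by the lane's total for a semi-quantitative assembled fraction.

Healthy young flies should show little free F1. Confirm the holoenzyme with an ATP8 antibody if you can find one that recognises the fly protein.

Evidence for the dye effect is qualitative, and only some samples are affected. To check yours, run one extract both ways and look for F1 that appears only with Coomassie.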